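If you measured molecular motors by watching attached beads, you would assume that a turning motor draws a circle. But many draw only a smudge. Keep just the circles and you discard real rotors, and may underestimate speed while your curves still fit beautifully. Insisting on the textbook appearance gives you an unrepresentative fraction of the real thing.

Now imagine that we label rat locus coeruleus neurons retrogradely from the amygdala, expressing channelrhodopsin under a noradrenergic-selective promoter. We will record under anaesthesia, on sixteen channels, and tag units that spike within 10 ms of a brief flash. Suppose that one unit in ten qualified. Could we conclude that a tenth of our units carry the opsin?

Notice that we too have defined membership by an ideal performance, so poorer performers vanish. The punctual spike is our circle. Our smudge is the neuron with a small photocurrent, creeping towards threshold when the light goes off. One in ten could therefore be too low. On limited evidence, a third to a half of light-excited units get missed.

You might object that late spikes could be relayed. In cortex they could, but these cells appear to inhibit their neighbours, so those excited only by long illumination should count as tagged. Give ten to twenty 1 s pulses, around 20 mW, 15–20 s apart, and tag consistent rate increases with matching waveforms. Not every laboratory finds the same, so confirm selective expression histologically and collision-test some late responders before quoting your fraction.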